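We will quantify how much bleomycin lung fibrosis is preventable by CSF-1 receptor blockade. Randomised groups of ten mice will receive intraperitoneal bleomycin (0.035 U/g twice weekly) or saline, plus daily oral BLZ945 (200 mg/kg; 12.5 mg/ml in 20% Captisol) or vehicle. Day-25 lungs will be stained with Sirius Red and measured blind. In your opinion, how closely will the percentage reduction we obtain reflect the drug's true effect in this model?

The vehicle load is substantial. Delivering 200 mg/kg at 12.5 mg/ml takes 16 ml/kg, or 0.4 ml for a 25 g mouse, and supplies about 3.2 g/kg of Captisol daily. Could that shift the fibrosis against which the drug is judged? It would need to reach the lung in meaningful amounts or cause considerable systemic disturbance. Captisol is a large, highly charged cyclodextrin that is very poorly absorbed from the gut, and its usual effect at high oral doses is soft stools. Moreover, the controls receive the same vehicle and handling, so any modest influence is present on both sides of the comparison. It is no reason to discount the result.

Your percentage reduction should be a fair estimate of what this BLZ945 regimen prevents by day 25. Randomisation and blind measurement protect against the main biases, and the saline groups let you remove normal lung collagen from the calculation. Subtract the matching saline mean from each bleomycin mean, divide the excess with drug by the excess with vehicle, and subtract that fraction from one.

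How close you get will depend mainly on variation between mice. As a rough illustration, if the standard deviation is 30 to 40% of each group's excess collagen and the true reduction is 50%, ten mice per group would give a 95% confidence interval of about 15 to 20 percentage points either way. Report the reduction with its interval.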